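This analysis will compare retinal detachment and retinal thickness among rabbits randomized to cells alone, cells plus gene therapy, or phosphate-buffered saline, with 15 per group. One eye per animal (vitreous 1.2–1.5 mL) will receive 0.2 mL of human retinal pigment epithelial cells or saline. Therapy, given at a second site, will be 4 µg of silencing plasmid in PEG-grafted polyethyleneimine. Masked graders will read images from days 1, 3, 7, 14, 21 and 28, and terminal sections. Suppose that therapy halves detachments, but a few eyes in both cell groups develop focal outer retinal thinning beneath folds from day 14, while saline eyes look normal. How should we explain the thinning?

The thinning will be attributed to the cell-induced disease, since it also occurs without therapy. Contracting membranes raise folds, separating photoreceptors from the pigment epithelium and their choroidal supply, so the outer retina degenerates locally. Injection pressure is a poor explanation. Adding 0.2 mL causes a sharp rise, but this should subside within roughly an hour, and saline eyes receive that volume yet remain normal. Sustained high pressure would chiefly damage ganglion cells and the nerve fibre layer, whereas these lesions are outer, focal and confined to folds. We will therefore report the thinning by group as a consequence of traction, and the halving of detachments with therapy will stand.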